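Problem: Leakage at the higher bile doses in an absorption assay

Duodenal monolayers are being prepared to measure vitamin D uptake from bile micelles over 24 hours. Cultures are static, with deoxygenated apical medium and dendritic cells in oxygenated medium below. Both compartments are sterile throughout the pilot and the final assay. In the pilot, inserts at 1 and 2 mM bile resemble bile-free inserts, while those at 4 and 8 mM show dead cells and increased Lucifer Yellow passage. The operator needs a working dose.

The usual approach is to test bile alone and reject doses that injure the cells. Its flaw appears when the final culture also contains live commensals under apical hypoxia, because bile and bacteria can offset each other's damage, and a failed bile-only well may then condemn a usable dose. This assay stays sterile. There are no bacteria to provide protection or to overgrow when bile is lowered, so the pilot represents the real exposure and its damage counts.

Proceed with ordinary tolerance testing.

1. Check that the pilot matched the final assay in duration, oxygen conditions, dendritic cells and ratio of bile salt to phosphatidylcholine. Tolerance in air does not establish tolerance under hypoxia.
2. Quantify live/dead staining at each dose. Do not substitute brightfield or actin images, in which a dead layer can still look continuous.
3. Calculate Lucifer Yellow permeability as basal volume × basal concentration / (area × time × apical concentration). Using mL, cm² and seconds, with matching concentration units, gives cm/s.
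4. Compare both measurements with bile-free hypoxic inserts, setting acceptance margins from the variation among replicates.
5. Reject 4 and 8 mM. Choose 2 mM if it meets both margins, since it is the tolerated dose closest to the fasted level of about 4 mM.
6. Confirm that dose with vitamin D and its vehicle present, and check that the vitamin stays solubilised. Repeat the tolerance check for each donor.
7. Run the uptake assay with a barrier check on every plate, and report that the bile concentration was below the typical fasted level.

There is no reason to add an inoculated arm, because it would describe a culture that this assay never uses.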